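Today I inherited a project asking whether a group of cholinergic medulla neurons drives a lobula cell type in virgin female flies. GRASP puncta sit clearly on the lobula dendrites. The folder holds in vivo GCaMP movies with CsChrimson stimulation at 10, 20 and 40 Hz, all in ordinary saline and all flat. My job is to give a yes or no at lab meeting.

Traces like these arise from excitation and inhibition acting together, so a working input can leave no calcium signal at any frequency. Before answering, I need to reimage those dendrites after 15 minutes in picrotoxin (150 µM, and also 300 µM) with 50 µM CGP54626, leaving the drugs on and the stimulus unchanged. Blocking inhibition will stir up spontaneous events, so females raised without retinal get the same bath. Only light-locked rises beyond those controls earn a yes for a functional pathway, shown beside the saline traces. Another flat result would leave the question open.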